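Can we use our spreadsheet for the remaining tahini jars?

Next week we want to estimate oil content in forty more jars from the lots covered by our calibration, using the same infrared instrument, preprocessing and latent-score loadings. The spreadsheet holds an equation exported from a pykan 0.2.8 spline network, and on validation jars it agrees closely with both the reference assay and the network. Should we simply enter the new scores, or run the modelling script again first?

Enter the new scores and use the equation you have. There is no need to run the modelling script again.

The time to worry is when a spline network is being converted into an equation. On tahini spectra, pykan 0.2.8 can produce excellent or useless formulas from identical runs at a fixed seed, even though the network scores the same each time. Anyone making a new formula should therefore repeat within and across seeds, save each result, and check its accuracy and its fidelity to the network.

Your equation is already saved and has passed both checks. Evaluating it is ordinary arithmetic with fixed constants, so the same scores will always give the same answer. Your jars also come from the calibration lots. A converted equation can stray unpredictably from its network on new lots or seasons, but you are measuring the material it was validated for.

Record the forty spectra, apply the stored preprocessing and loadings, and read off the oil contents from the spreadsheet.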